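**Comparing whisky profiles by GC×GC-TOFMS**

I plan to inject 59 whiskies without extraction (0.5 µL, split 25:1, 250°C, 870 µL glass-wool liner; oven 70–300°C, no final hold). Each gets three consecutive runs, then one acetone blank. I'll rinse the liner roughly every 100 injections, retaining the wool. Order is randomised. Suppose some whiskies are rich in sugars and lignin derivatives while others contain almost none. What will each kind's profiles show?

Rich whiskies will show strong phenolic peaks plus sugar breakdown products, while lean ones will probably show traces of both that aren't theirs, especially after rich samples.

Sugars don't evaporate at 250°C. At roughly 1 g/L, each injection deposits about 0.5 µg on wool you never replace. That residue decomposes, releasing furans, and can retain and later release compounds such as syringaldehyde. One acetone blank won't remove it. Slight carryover barely affects rich samples but could dominate a near-zero signal, and randomising only scatters the error.

Replace the liner and wool frequently, add a final oven hold, and distrust peaks that appear in blanks or decline across a lean whisky's triplicate.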